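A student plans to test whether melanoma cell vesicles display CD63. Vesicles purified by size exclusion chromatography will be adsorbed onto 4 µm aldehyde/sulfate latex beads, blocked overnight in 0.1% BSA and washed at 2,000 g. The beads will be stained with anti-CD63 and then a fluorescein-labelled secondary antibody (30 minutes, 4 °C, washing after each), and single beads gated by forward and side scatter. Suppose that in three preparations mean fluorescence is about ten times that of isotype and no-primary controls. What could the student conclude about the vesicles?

Let's ask what could make a bead ten times brighter than its controls. The latex binds protein indiscriminately, so antibodies might stick directly. But we have blocked it overnight, and general stickiness or autofluorescence would also appear in the isotype and no-primary samples. Gating single beads keeps clumps from inflating the mean, so neither effect plausibly explains the gap.

Could we be capturing CD63 that isn't on vesicles? It crosses the membrane four times, so we expect little to be free in solution, and size exclusion removes most soluble protein anyway. Free CD63 would have to supply most of our signal to change the reading, which is unlikely. The 2,000 g washes are also appropriate, because we are pelleting 4 µm beads with the vesicles already attached. Since we use no detergent, the antibody should chiefly see epitopes exposed on the outside.

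The student can therefore conclude that the preparations contain vesicles displaying CD63 on their surface, reproducibly across all three. Each bead carries many vesicles, so the tenfold signal describes the population. It doesn't tell us what fraction are positive, how many copies each carries, or whether they arose from endosomes.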